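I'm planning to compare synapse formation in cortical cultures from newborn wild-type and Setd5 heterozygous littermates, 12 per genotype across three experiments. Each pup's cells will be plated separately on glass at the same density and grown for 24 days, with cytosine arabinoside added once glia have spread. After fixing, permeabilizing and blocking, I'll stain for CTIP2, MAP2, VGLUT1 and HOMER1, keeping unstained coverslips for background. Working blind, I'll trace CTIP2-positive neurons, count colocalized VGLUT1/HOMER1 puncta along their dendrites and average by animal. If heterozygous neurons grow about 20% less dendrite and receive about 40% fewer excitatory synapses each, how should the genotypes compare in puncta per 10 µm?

Puncta per 10 µm is synapse number divided by dendritic length, so the result depends on how far each falls. Heterozygous neurons would have 0.60 times as many excitatory synapses on 0.80 times as much dendrite, giving 0.60/0.80 = 0.75 times the wild-type density. The shorter arbor absorbs part of the synapse loss, which is why density falls by less than 40%.

Could a different mix of neurons and glia distort this comparison? Glia promote synapse formation, and neighboring neurons supply the inputs, so a large, consistent difference between genotypes could affect both measurements. Here, however, the cells come from littermates, are plated at the same density and receive the same cytosine arabinoside treatment to limit glial growth. Tracing only CTIP2-positive neurons keeps the cell type comparable, and chance differences between preparations are averaged over 12 animals per genotype in three experiments. There is little reason to expect a composition difference large enough to matter, and any influence it had would already be included in the length and synapse changes you specify.

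For illustration, a wild-type neuron with 2,000 µm of dendrite and 1,000 colocalized puncta has 5.0 puncta per 10 µm. Its heterozygous counterpart would have 1,600 µm and 600 puncta, or 3.75 per 10 µm. The absolute values will depend on your staining and detection threshold, but the ratio should hold when both genotypes are sampled and analyzed alike. Reporting length, total puncta and density together, with the animal as the unit, will show that the synapse loss exceeds what the smaller arbor alone would explain.

The heterozygous neurons should have about 25% fewer VGLUT1/HOMER1 puncta per 10 µm than wild type.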